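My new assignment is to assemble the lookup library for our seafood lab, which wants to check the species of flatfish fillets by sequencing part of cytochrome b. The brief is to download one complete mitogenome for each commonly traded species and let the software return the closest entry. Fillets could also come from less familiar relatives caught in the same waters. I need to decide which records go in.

I should admit a mitogenome only after seeing its copy of our amplicon cluster with independently identified fish of the same species. With a single entry per name, nothing in the library could contradict a misleading one. The example I have in mind is a tick: choose JN248424.2 to represent *Ixodes ricinus*, and *I. acuminatus* 16S comes back as *I. ricinus* at 100%, however strict the software settings. Whether any of my flatfish records behaves that way is something I'll have to find out.

The species list also needs widening, since an omitted relative can never be the answer. I'll search cytochrome b holdings for all plausible substitutes, old names included, and gather several vouchered sequences apiece. Then I'll cut these and the candidate mitogenomes down to our fragment, align them and run a bootstrapped maximum-likelihood tree.

Where coverage is missing, fillet names will stay provisional while we obtain whole fish identified by morphology and compare a second marker. I'm going to propose several checked records per species in place of the one in the brief.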